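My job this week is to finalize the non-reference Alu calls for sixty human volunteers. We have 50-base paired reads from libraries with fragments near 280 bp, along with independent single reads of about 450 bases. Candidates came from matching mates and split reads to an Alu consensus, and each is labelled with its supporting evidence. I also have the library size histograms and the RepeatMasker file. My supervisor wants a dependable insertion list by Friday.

Existing Alus and their relatives, the 7SL RNA loci, both yield Alu-matching reads. A tight Alu-only mask therefore won't suffice.

I'll drop everything within 200 bp of 7SLRNA annotations, which sit separately under srpRNA. Since odd-sized fragments imply insertions well away from reference Alus, I'll pad those by one fragment length, using each histogram's upper end, for pair-only calls. Our long, uniquely anchored splits don't rely on fragment size and can skip that padding.

Both widths are provisional, so I'll check that call density levels off beyond them.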